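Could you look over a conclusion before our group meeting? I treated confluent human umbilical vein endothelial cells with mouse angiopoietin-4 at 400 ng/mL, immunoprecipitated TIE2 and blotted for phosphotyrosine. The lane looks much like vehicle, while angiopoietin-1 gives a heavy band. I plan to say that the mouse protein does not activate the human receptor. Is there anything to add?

Look at the cell-cell junctions first. A weak angiopoietin may activate only a small pool of TIE2 there, which your blot averages with all the remaining receptor.

Treat confluent coverslips for one hour with vehicle, your ligand or angiopoietin-1, then co-stain total TIE2 and phospho-TIE2 (Tyr992). Outline several hundred junctions per condition with the phospho channel hidden. Within each outline, subtract background and divide phospho by total signal. If that ratio consistently exceeds vehicle across at least three independent experiments, the ligand is active despite the flat blot.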